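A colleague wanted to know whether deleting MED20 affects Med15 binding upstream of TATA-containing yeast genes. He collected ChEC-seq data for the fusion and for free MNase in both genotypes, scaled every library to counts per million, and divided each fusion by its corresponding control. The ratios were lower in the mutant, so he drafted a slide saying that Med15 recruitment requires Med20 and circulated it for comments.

The slide is premature, because a ratio also falls when its denominator grows. Losing Med20 could increase free-MNase expression or cleavage in ways that counts per million will not correct.

He should compare protein levels by western blot and overlay the two control tracks. If either differs, he should rescore each library against its own transcription end sites, which are accessible, normally free of Mediator, and exposed to the same amount of enzyme.

The score is log2(U/T), with U summed across 500 bp upstream of the start site and T across 500 bp centered on that gene's end. Using averages of agreeing replicates, he can subtract wild-type scores from mutant scores and compare genotypes across the TATA-containing set with a rank-sum test. Free MNase should be scored independently as a negative control. If it moves as much as Med15, he cannot claim altered binding.

Bound or selectively altered gene ends would invalidate this analysis, and a scarcer fusion would leave a decrease ambiguous. The approach is only lightly validated, so the conclusion also needs ChIP.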